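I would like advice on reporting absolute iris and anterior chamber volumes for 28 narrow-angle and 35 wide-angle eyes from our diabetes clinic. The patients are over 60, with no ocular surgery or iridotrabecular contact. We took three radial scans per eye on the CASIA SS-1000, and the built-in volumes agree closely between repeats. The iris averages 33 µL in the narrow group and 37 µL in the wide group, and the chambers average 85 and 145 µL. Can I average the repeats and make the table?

Your chamber figures are probably close, but your iris figures are likely to be 7-10% too small. The software loses the root where pigment absorbs the light, and it confuses the pupil margin with the lens. It does so on each repeat, which means that close agreement cannot reveal the problem and averaging cannot cure it.

Edit both groups before making the table.

1. Start at the iris root on every radial slice, and draw it out to where it joins the ciliary body. Expect to do this on almost all slices.
2. Restore the pupil margin, which often needs it, and check that the back of the iris includes the whole pigment epithelium.
3. Put the angle recess at the actual apex. It usually sits too far back, which enlarges the chamber.
4. Redraw the front of the lens where necessary, watching especially for this in your wide-angle eyes.
5. Get another reader to inspect the outlines, then calculate each volume from V ≈ (π/N) Σ(A × r). With N equally spaced full-width slices, you sum over 2N half-slices, multiplying each outlined area A by its centroid's distance r from the scan axis. That weighting is why a small piece of missing root matters so much.
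6. Look again at any tracing that reduces the iris or alters the chamber by more than a few percent.

Should the images be unavailable, add 3-3.5 µL to each iris mean and reduce each chamber mean by about 1%. That gives irises near 36 and 40 µL and chambers near 84 and 144 µL. Present these as estimates, and check any conclusion against iris corrections of 0-8 µL. Your patients suit this adjustment, but it has little support across software versions, so verify it on some hand-traced eyes when you can.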